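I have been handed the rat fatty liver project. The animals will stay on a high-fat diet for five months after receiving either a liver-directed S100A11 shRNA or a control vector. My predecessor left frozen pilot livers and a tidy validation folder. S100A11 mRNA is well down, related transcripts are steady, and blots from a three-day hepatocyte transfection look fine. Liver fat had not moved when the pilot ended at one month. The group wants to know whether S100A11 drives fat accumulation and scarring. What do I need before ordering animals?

I need to get those livers out of the freezer. In mouse liver, sustained S100A11 knockdown can partly deplete S100A10 protein while sparing its mRNA, and brief cultures can miss the loss. Nothing in my folder excludes that. The evidence is thin and comes from mice, so I must find out whether it applies to rats.

First, I will measure S100A11 and S100A10 by western blot and RT-qPCR in the same livers, using antibodies that distinguish the two paralogs. Seven or eight animals per group is a reasonable start.

Second, I will normalize each signal to its loading control or reference genes and divide by the control-vector mean. Low S100A10 protein with steady mRNA would suggest post-transcriptional loss. If both are low, I will suspect cross-targeting or transcriptional regulation.

Third, I will repeat everything at the endpoint, since nearly complete knockdown can fade to about half within a few months. The unchanged pilot fat is no reason to stop, because improvement can take months.

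Fourth, if S100A10 falls, I will order rats for an S100A10-only knockdown group with similar depletion. Labs disagree on whether losing it reduces or worsens steatosis, so I need the direction in our own animals. I cannot just subtract that group's effect, since the contributions may not add. To test attribution, I will restore S100A10 to control levels during S100A11 knockdown and try a second shRNA.

Fifth, I will score any tumors for number and volume separately. In mice with fatty liver, S100A10 loss reduces fibrosis but promotes tumors, so it might flatter our scarring result while hiding tumor protection.

Until S100A10 proves intact or has been restored, my report will credit outcomes to "the knockdown treatment," list these possible biases and state how fat responded in the S100A10-only group.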